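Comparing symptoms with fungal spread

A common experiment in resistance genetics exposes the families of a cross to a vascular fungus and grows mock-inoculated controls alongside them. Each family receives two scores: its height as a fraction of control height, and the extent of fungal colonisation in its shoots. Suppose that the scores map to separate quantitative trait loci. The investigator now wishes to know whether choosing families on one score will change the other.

Separate loci do not guarantee independence, because both traits may vary with development time. Record days to maturity in the controls (D), and correlate this with relative height (H) and colonisation (C). Development alone predicts a correlation of r(H,D) × r(C,D). In Verticillium-infected Arabidopsis, slow families can be both more stunted and less colonised. Both terms are then negative, their product is roughly +0.3, and the healthiest-looking families tend to be the most colonised. Evidence for this direction is narrow, so estimate both terms in each new population.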